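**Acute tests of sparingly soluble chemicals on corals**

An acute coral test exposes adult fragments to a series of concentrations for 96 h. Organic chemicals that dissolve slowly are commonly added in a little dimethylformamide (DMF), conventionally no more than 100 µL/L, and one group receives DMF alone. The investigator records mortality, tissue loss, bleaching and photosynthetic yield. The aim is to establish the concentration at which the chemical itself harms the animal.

A control reveals only the responses that someone scores. In *Montipora digitata*, DMF within the conventional limit can provoke ejection of the digestive threads called mesenterial filaments. The four routine endpoints may show nothing even at about fifteen times the limit, so a stressed control can be accepted as healthy.

Solvent-free dosing is therefore preferred. Excess chemical is stirred with seawater in glass for at least 48 h at test temperature and allowed to settle for at least an hour. The central 80% is withdrawn without particles and diluted, and the concentrations are verified by analysis. This suits compounds soluble at milligrams per litre. Much more hydrophobic or unstable substances may require passive dosing or flow-through exposure.

Where DMF is indispensable, it should be uniform across treatments at about 6 µL/L or less. Filament ejection and deep polyp retraction are then scored by stereomicroscope in both seawater and solvent controls. An excess in the latter calls for less solvent and marks the results as potentially confounded. This check is always needed, because the evidence covers one clone and establishes no safe dose.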